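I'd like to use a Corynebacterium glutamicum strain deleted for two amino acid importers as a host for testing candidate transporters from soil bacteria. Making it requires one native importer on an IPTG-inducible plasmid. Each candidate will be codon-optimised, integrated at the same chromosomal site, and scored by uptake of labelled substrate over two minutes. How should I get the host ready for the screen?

Foreign codon usage is the first thing most people would query, but you are already optimising the genes. Consider instead that your blank background contains one of the very functions it is supposed to lack, because that function helped in building it. Such help can be dispensable once the job is done. Left in place, it tends to contribute some activity even when nominally off.

In your screen, trace expression of the native importer would raise the baseline uptake. Weak but real transporters could disappear into that background and be discarded, and every derivative would inherit the problem.

Before integrating anything, see whether the host will give up the plasmid. Its construction history can't tell you either way. Save a frozen stock, then carry several cultures through daily 1:1,000 dilutions in rich broth with no antibiotic or IPTG. Test colonies at each round, and take the first sensitive ones for PCR confirmation of plasmid loss and both deletions.

Sequence those clones, their plasmid-bearing precursor and the original parent. Should another gene be damaged, restore it, confirm expression and check growth, and also knock it out alone to see whether uptake changes. Establish the verified null's baseline beside wild type and single mutants, without antibiotic or inducer, and build your panel in it. Accept a depleted host only if curing fails or leaves very sick or suppressor-dependent cells.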